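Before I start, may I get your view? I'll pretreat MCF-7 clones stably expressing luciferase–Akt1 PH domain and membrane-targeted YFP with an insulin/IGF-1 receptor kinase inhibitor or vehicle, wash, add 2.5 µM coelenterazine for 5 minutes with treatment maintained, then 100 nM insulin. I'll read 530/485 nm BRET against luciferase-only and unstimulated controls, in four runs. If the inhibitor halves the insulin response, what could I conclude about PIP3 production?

The detail I notice is that your sensor uses Akt's own PH domain, so it binds the same lipid that endogenous Akt needs. Could it distort the pathway you're measuring? At high expression it could hold on to some PIP3, shield it from phosphatases, or dampen Akt activation and its feedback. But your inhibitor acts at the receptor, upstream of all that, and the vehicle and inhibitor wells contain the same clones with the same amount of sensor. Any buffering might shift the size or timing of both responses, but it gives no plausible way to create an inhibitor effect where there is none. You are also reading recruitment over minutes, with no claim about Akt's downstream targets, so I'm comfortable with the sensor.

The luciferase-only cells let you subtract donor light spilling into the 530 nm channel, and the unstimulated wells give the baseline for the insulin-induced rise. Keeping the inhibitor present after the wash means its effect won't fade during the read.

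If that rise is consistently halved across four runs, you can conclude that the inhibitor substantially reduces insulin-stimulated PIP3 production at the plasma membrane, as expected if it is driven by insulin/IGF-1 receptor kinase activity. Report it as about 50% inhibition of the insulin-induced BRET response, since the ratio tracks sensor recruitment and isn't calibrated in lipid molecules. I'd go ahead as planned.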